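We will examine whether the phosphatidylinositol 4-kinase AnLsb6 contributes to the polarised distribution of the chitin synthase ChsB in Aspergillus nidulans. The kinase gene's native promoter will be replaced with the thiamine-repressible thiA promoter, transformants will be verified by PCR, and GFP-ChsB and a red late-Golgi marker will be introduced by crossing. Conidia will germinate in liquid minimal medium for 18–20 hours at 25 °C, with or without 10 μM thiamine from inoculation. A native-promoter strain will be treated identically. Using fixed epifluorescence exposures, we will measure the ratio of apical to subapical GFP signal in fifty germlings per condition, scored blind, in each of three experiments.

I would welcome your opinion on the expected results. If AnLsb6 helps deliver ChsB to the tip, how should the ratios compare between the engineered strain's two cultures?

Let's draw the route first. ChsB travels from the late Golgi to the apex, is endocytosed just behind it, and returns to the Golgi for another round. If AnLsb6 supports delivery, depleting it should weaken the apical crescent and leave more ChsB in internal compartments.

What else differs between our two cultures? Thiamine itself does, but the native-promoter strain covers that. Less obviously, depleted germlings might be shorter or slower, and tip enrichment depends partly on growth. Our ratio cancels overall brightness, but it doesn't cancel developmental stage. This would matter greatly if we were comparing barely emerged tubes with established hyphae. However, Lsb6 is dispensable in budding yeast, where Pik1 and Stt4 supply most PI4P, so severe arrest seems unlikely. We can compare germlings of similar length in the images we already have.

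Background doesn't cancel either. As an illustration, true signals of 300 and 100 give a ratio of 3, but adding 100 to each gives 2. With fixed exposures and similar expression, that mostly compresses a real difference. Creating a false one would require substantial dimming in one culture, and ordinary background subtraction deals with it.

Finally, the unrepressed thiA promoter needn't match native expression. To reverse our comparison, excess kinase would have to impair delivery more than depletion does. That is unlikely, and we would see it by comparing the two strains without thiamine.

So, if AnLsb6 helps deliver ChsB, we expect a lower apical-to-subapical ratio in the engineered strain with thiamine than without it. The untreated culture should keep a bright apical crescent, roughly like the native-promoter strain in either medium. The repressed culture should show a weaker tip and relatively more subapical signal, possibly in puncta overlapping the red Golgi marker. Residual AnLsb6 and the other kinases make a partial reduction likelier than complete loss of polarity.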